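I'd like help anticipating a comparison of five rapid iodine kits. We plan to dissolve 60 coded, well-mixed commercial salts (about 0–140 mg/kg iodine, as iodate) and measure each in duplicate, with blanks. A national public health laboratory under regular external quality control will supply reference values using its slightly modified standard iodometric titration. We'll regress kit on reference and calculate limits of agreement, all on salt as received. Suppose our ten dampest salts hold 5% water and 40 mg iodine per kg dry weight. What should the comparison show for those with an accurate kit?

An accurate kit should read about 38 mg/kg for those ten salts, and so should the reference. A kilogram of salt containing 5% water has 950 g of dry material, and both methods are measuring it as received.

What could undo that agreement is a bias in the laboratory's modified titration, since every kit would inherit the same apparent error. To change your verdict, though, it would have to be comparable to the errors of rapid kits, which can be roughly 10% or more. Iodate titration has fixed stoichiometry and uses standardised thiosulfate, and regular external quality control should expose a persistent error of that size. A residual bias of a few percent would amount to only about 1 mg/kg here.

The straightforward expectation therefore holds. The damp salts should cluster near 38 mg/kg on both axes, on a regression line with slope near one and intercept near zero. Their differences should centre on zero, with ordinary measurement scatter, and dampness should not widen the limits of agreement.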